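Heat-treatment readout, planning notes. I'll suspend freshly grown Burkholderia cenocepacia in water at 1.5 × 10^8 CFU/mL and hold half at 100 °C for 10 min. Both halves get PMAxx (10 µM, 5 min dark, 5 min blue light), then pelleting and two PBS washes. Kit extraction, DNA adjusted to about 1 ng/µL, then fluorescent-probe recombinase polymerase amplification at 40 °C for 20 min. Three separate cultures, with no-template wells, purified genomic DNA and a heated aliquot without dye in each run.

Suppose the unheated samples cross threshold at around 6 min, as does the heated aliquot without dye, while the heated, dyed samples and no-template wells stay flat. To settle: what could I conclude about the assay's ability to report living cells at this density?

The fluorescence responds to amplifiable target DNA. Its link to life is indirect: PMAxx enters cells with damaged membranes and, after illumination, modifies their DNA so that it is poorly recovered and copied.

A flat heated sample could also arise because boiling released the DNA and the washes removed it. However, the heated aliquot without dye, provided it was washed identically, shows that amplifiable template survives the processing. If the dye did nothing, the heated, dyed sample would also cross near 6 min. At roughly 100,000 genomes per nanogram, staying flat represents strong suppression.

The dye might also enter living cells or inhibit amplification. Photolysis, two washes and extraction should leave very little free dye, and the unheated samples received the same treatment yet amplified as quickly as the undyed control. An effect large enough to explain the flat traces is therefore excluded. Modest loss of live-cell DNA could go unnoticed, because adjusting to 1 ng/µL hides differences in yield and threshold times are only coarsely quantitative, but it would not change the positive or negative call.

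Finally, cells that died with their membranes intact would still exclude the dye and read as positive. That matters little after ten minutes at 100 °C, which both kills and permeabilises this organism, but it limits extension to treatments such as ultraviolet light.

The supported conclusion is that, at 1.5 × 10^8 CFU/mL in water, the assay distinguishes fresh, living B. cenocepacia from boiled cells. PMAxx at 10 µM suppresses the dead-cell signal below detection over 20 min while leaving a prompt live-cell signal. This is a qualitative result based on membrane integrity, and it does not yet give a viable count or the smallest detectable fraction of survivors.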